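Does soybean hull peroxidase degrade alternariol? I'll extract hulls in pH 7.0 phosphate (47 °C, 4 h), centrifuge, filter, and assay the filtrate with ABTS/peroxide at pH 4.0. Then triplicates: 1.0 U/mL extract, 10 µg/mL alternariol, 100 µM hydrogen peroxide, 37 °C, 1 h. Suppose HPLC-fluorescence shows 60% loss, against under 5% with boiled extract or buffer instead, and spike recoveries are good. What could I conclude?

Let's start with the amounts. We have about 39 µM alternariol, so 60% loss is roughly 23 µM, which 100 µM peroxide can comfortably support. The controls argue against peroxide alone or simple binding, and good recoveries argue against an analytical loss.

Could laccase be responsible? It can oxidise ABTS and phenols using oxygen, and boiling would destroy it too. But it would need to supply much of the turnover to change our reading. Soybean hulls are exceptionally rich in readily extracted peroxidase, whereas plant laccases tend to be wall-bound and comparatively sluggish. With peroxide supplied, a dominant laccase contribution is unlikely. Omitting peroxide from the ABTS assay and one incubation, with catalase to remove traces, would cheaply confirm that.

We should also remember that fluorescence tracks the parent compound. Phenol oxidation can produce coupled dimers and oligomers, so disappearance need not mean breakdown into harmless fragments.

We can conclude that a heat-labile activity in the extract, very probably soybean hull peroxidase, transforms about 60% of the alternariol in an hour under these conditions. Purified enzyme would make the attribution definitive, while claiming detoxification would require product identification and toxicity testing.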